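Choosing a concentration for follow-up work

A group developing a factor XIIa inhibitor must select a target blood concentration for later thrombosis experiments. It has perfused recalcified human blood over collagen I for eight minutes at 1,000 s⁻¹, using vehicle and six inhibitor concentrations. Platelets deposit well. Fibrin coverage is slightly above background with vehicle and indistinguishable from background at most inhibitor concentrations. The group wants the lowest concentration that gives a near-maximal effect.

Most people would first fit percentage inhibition against concentration. With so little starting fibrin, however, partial inhibition can look complete, and the chosen concentration may be too low.

Repeat the series with collagen plus immobilised tissue factor (TF) as the primary surface. Although TF might be expected to bypass factor XIIa, the fibrin it supports in short arterial perfusions can remain partly XIIa-dependent, giving a larger absolute response.

Overlay the downstream of two collagen spots with about 500 pM TF, adjusting until vehicle fibrin builds mainly during minutes four to eight. For every donor, surface and concentration, calculate Δ = vehicle coverage − inhibited coverage. Plot Δ against concentration, report the baselines, and find where the collagen/TF curve levels off. Expect some fibrin to remain, since the TF pathway is still active.

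The evidence is limited and laboratories disagree, so verify that the surface responds to corn trypsin inhibitor (40 µg/mL at collection), and adjust TF if it does not. The selected concentration needs separate validation at venous shear or higher TF densities.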